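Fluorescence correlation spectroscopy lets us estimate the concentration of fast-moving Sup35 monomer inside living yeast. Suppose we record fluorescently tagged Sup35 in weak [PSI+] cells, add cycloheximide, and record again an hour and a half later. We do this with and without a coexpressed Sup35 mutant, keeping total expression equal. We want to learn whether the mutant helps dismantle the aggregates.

Whatever the detector, aggregates go on absorbing monomer after translation stops, so expect the wild-type concentration to drop. Extra release may only erase that drop. Divide the final monomer concentration by the initial one in replicate cultures, and test whether the mutant's ratio exceeds wild type's, even if it never exceeds 1. Then repeat both strains with 3 mM guanidine hydrochloride added to inhibit Hsp104. Infer enhanced release only if this significantly lowers the mutant's ratio and restores the drop, showing that its monomer can still be captured.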